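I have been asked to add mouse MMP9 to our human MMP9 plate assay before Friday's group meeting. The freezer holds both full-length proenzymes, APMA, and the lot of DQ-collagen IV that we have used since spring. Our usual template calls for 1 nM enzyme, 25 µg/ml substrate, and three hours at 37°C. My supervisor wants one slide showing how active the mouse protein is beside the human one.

Before copying the template, I need the species of the substrate. It is human, and that changes my plan. Mouse MMP9 reportedly gives nothing above background on this reagent at 1 nM, even when it cuts other substrates. My slide could make a good enzyme look dead.

I will activate both proteins with APMA overnight at 37°C and base the slide on DQ-gelatin, which both cleave. That means 25 µg/ml substrate, a 30-minute read, and dilutions around 0.25 nM for human and 1 nM for mouse. Where doubling the enzyme doubles the initial rate, I will subtract the blank slope and divide by concentration.

I still want the collagen wells, since the negative finding is thinly documented and has no stated detection limit. I expect the human curve to climb and the mouse curve to sit on the blank. If that happens and mouse MMP9 cuts gelatin, I will label it a failure of that particular pairing. I cannot blame a species mismatch, because the mouse enzyme might be weak on mouse collagen IV too.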